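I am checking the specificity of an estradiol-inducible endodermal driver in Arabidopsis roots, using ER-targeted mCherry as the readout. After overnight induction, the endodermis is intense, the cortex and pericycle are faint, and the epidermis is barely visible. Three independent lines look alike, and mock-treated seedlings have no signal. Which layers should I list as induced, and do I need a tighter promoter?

Keep the promoter until you have looked inside the faint cells. Your reporter may release some free mCherry, which spreads through plasmodesmata. That would happen in every line and only after induction, so your controls cannot exclude it.

1. Section optically through the nuclei at high magnification, using thin confocal slices exposed for the faint layers.
2. Score each layer. Dark nuclei ringed by a fluorescent network mean ER protein. Glowing nuclei and cytoplasm mean free protein. Blur across cell boundaries suggests stray light.
3. Check whether free signal falls with distance from the endodermis, which points to movement.
4. List as induced only cells with clear ER signal, allowing for inheritance through division. Describe those with only free signal as probable recipients, with weak expression not ruled out.
5. Confirm with ER-targeted CFP under the same driver at similar sensitivity, or by RNA in situ hybridization.

Removing an internal start codon that bypasses the signal peptide might help, but that fix is unproven. Switching reporters is the safer choice.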